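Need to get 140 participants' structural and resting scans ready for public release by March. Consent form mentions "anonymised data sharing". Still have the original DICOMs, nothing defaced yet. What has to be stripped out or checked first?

Check the consent first, because approval can take longer than the processing. Ask your ethics committee and data protection officer whether that wording covers unrestricted release, since brain scans with a retained linking key may count as only pseudonymised. Meanwhile, work on a copy:

1. Remove anyone who withdrew or declined sharing, and assign new random IDs.
2. Convert to BIDS using dcm2niix with anonymised sidecars, through dcm2bids or HeuDiConv. Keep the DICOMs private.
3. Search JSON files, NIfTI description fields, filenames and logs for names, birth dates, scan dates, hospital numbers and device serial numbers. Drop screenshots and localisers.
4. Deface every structural with pydeface, trying mri_reface or AFNI's refacer on failures. Ordinary resting EPI usually doesn't need it, but check high-resolution images with face coverage.
5. Inspect all 140 in 3D renderings and slices for remaining facial features and clipped brain. Allow a day or two.
6. Minimise the participant table by rounding or banding ages, pooling those over 89, and removing free text and rare identifying details.
7. Run the BIDS validator and MRIQC, and add a README. Watch for reports or derivatives made from undefaced images.

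Pilot everything on five participants first. OpenNeuro is a good home if open release is approved, but it requires CC0 and excludes GDPR-protected data. Otherwise, use a controlled-access repository with a data use agreement.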